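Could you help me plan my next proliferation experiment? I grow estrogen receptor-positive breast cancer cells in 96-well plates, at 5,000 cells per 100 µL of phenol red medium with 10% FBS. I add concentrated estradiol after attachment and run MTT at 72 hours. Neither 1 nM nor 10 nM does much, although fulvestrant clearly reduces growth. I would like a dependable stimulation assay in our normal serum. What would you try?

Your priority is to remove the old medium every day. The cells probably fill it with factors that blunt estradiol stimulation, which further dosing or topping up will not overcome. Fulvestrant inhibition does not prove saturation, and your medium contains only around 7 pM estradiol.

1. Seed 1,000 cells in 100 µL and leave them overnight.
2. Add 5 µL of 1 µM estradiol to 5 mL of warm, fresh medium, and prepare a solvent-matched control.
3. Empty a few wells at a time, promptly refilling each with 100 µL down the side.
4. Renew both treatments completely at 24 and 48 hours.
5. Compute (treated − blank)/(vehicle − blank) within each condition, and verify it with cell counts.

These volumes are adapted from one laboratory's work in larger wells. Pilot both densities, changed and unchanged, with readings at 48 and 72 hours, and choose a condition that maintains stimulation without reaching confluence. Optimize fulvestrant assays separately, because sparse seeding and daily changes weaken its inhibition.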